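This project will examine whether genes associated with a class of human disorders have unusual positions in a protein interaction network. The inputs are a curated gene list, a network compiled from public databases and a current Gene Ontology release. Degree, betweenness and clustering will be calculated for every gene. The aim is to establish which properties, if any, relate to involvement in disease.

The primary comparison will use function-matched controls. Disease genes are concentrated in processes with characteristic topology, so uniform sampling usually exaggerates the disease-specific difference. Degree matching and systematically screened networks leave this confounding in place.

We will select several dozen broad biological process terms, propagating annotations to ancestors and discarding electronic or physical-interaction evidence. Only annotated network genes will be analyzed, and the control pool will exclude genes for these and related disorders.

Because annotations overlap, matching will be iterative. Starting from a random set of equal size, we will accept random single-gene exchanges only when they reduce the summed squared differences in term counts. Each of 1,000 independent runs will end at zero or 100,000 proposals. We will check plateauing, improvement over unmatched sets, terms per gene and overlap between sets, then repeat with finer terms.

Quartile p-values will be the proportion of control sets at least as extreme, reported for matched and unmatched controls. Persisting differences will be described as exceeding annotated function, with causation and gene-specific study bias unresolved.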